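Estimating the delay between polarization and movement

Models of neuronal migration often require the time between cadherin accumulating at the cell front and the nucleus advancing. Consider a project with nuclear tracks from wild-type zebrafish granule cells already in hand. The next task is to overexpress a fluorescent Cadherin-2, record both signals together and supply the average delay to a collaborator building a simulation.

The delay is meaningful only if labeled cells move normally. Delete EC2–EC4 and also replace the cytoplasmic tail with the fluorescent protein, sparing the charged residues beside the membrane. This reporter associates with full-length cadherin while allowing migration. Excess full-length protein can arrest cells, and a non-adhesive version retaining its tail resembles a dominant negative, probably competing for catenins. Either could build an artificial wait into the simulation. Evidence is limited, so before estimating delays, verify colocalization with full-length cadherin and check that bright cells keep pace with unlabeled neighbors.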